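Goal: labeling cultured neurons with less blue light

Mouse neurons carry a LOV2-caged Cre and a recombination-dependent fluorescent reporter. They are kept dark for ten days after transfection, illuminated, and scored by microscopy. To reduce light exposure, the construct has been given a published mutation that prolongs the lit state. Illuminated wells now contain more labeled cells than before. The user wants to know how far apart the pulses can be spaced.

Score unilluminated wells of the mutant and parent before changing the schedule. The extra labeling may have appeared during those ten dark days. Mutations that slow or speed recovery often loosen the cage, and irreversible excision preserves every accidental event. Lit wells alone cannot distinguish this from greater sensitivity.

1. Run both constructs, lit and dark, at matched culture age and temperature. Include other candidate mutations, because this one may fail.
2. Find the highest attainable labeling with saturating light.
3. Record dark labeling on its own, then calculate induction as (light − dark)/(ceiling − dark).
4. Reject variants with substantial background or no response.
5. For those remaining, compare 10-second and 60-second cycles at 10–50% illumination. A truly slower variant should gain most over the parent when gaps are long.

Choose the spacing from those measurements, since the fusion may slow much less than the isolated domain. Support for this warning is narrow and laboratories differ, so your dark wells must establish whether it applies to neurons.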